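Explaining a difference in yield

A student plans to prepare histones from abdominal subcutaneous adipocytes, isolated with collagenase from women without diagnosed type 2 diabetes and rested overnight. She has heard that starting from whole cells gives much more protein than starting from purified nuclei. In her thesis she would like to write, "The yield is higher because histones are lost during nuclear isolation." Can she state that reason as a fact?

She can state the gain as a fact, but should describe its cause as likely. In these cells, direct acid extraction yields two to three times as much protein as extraction of nuclei pelleted through sucrose/NP-40. It recovers essentially all H3 and about 70% or more of H2B. Loss during nuclear isolation is the likely explanation, but the procedures also use different acid strengths, so the difference cannot be assigned to that step alone.

Similar care applies to purity. Acid dissolves histones and precipitates most nonbasic proteins, which is probably why the extract remains histone-rich. The figure of roughly two-thirds histone should be attributed to gel staining, which can overstate purity because other proteins share some bands.

Neither qualification changes the choice of procedure. Remove the medium from 9–10 mL of washed adipocytes, add 0.33 M (0.66 N) sulfuric acid, and homogenize immediately with five Dounce strokes. Centrifuge for 10 minutes at 250 × g and take off the oil. Resuspend the pellet and aqueous layer together, transfer them to a clean tube, and rotate slowly for 2 hours at 4°C. Centrifuge for 60 minutes at 100,000 × g and 4°C. Collect the supernatant, add trichloroacetic acid to a final 25%, and hold it on ice overnight. Repeat the high-speed spin, then wash the pellet four times in ice-cold acetone. About 100 µg of protein can be expected.

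Begin with one packed-cell volume of acid, and confirm that it suffices by immunoblotting whole cells and extract for H3 and H2B, with each lane representing the same number of cells.

The student should use this procedure and write, "Whole adipocytes were extracted directly in acid because this gives a higher yield. The gain probably reflects avoiding histone loss during nuclear isolation, although the procedures also differ in acid strength."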